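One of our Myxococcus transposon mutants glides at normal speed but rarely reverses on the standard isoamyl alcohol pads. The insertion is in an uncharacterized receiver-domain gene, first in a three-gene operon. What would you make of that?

It looks like a defect in reversal control, most likely in or feeding into the Frz pathway, but I wouldn't credit the receiver-domain gene yet. Isoamyl alcohol stimulates reversals through Frz, and normal speed suggests that the motor is intact. The protein could help relay that signal to the MglA/MglB polarity system, but an insertion in the first gene may also silence the other two.

I'd first move the insertion into a clean parent, by genomic DNA electroporation or Mx4 transduction, to check that the phenotype follows it. Then make an in-frame deletion and complement it from the Mx8 attB site, using the native promoter. If the deletion reproduces the defect and the gene alone rescues it, the assignment is sound. If the deletion reverses normally, delete the downstream genes individually. RT-qPCR on those genes gives an early indication of polarity while you build the strains.

Meanwhile, film the mutant, its parent and a frzE deletion with no isoamyl alcohol and at a quarter, half and all of your standard dose. About 50 isolated cells per condition, imaged every 15 to 30 seconds for 30 to 60 minutes on three days, is a reasonable start. Use fresh, sealed pads because the alcohol evaporates. Normal basal reversals with no stimulation would suggest a sensing defect, whereas rare reversals throughout would suggest a core signaling or switching defect. Extra reversals at zero or low doses would instead suggest a lost inhibitor, since strong stimulation without a brake can stop reversals, probably through excess Frz signal. In that case, test whether weakening the pathway by deleting frzZ restores some reversals at the standard dose. Include a higher dose to see whether the mutant is merely less sensitive. Tangled, frizzy aggregates on CF starvation agar would be cheap supporting evidence for a Frz-like defect.

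If the gene holds up, combine its deletion with a hyperreversing frzCD allele. Provided the titration doesn't point to a lost inhibitor, continued rare reversals would place it downstream of or parallel to the receptor, while hyperreversal would suggest an upstream or modulating role. Also check whether the receiver retains its conserved phosphoacceptor aspartate. If it does, test whether a stably expressed asparagine substitution still complements, which addresses whether phosphorylation matters.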